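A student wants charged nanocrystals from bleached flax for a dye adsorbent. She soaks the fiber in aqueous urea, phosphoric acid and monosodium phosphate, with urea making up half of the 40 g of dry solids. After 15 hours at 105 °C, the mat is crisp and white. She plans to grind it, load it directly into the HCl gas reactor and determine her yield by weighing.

The mat is going into the gas unwashed after only one night of heating.

**1. What is likely to happen?**

It will blacken almost instantly, even at room temperature, and washing will not restore it. Water leaves well before urea decomposes, so this dry, white mat probably holds more than half its urea. Urea or its breakdown products appear responsible, although the mechanism and the tolerable amount are unknown.

**2. How can she tell when it is ready?**

She should keep heating at 105 °C with ventilation and plot the mass divided by 40 g. The steady decline from urea is followed by a slower loss of labile products. She should stop when both have ended and the curve nearly flattens, a little above 1 − 20/40 = 0.5. That takes roughly two to three days. Indefinite heating acidifies and browns the fiber.

**3. Can she trust that timing for flax?**

It comes from one cotton formulation, so her own curve decides. She should also expose a pinch first and heat the rest longer if it blackens.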